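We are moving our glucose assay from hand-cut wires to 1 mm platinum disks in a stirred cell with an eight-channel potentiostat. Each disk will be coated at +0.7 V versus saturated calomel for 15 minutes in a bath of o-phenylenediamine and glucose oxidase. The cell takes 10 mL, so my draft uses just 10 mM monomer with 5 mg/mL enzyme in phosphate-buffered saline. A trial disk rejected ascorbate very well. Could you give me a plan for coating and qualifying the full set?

Raise the monomer to 300 mM, near saturation, and make your savings on the enzyme. A dilute bath still seals the platinum, which explains your trial disk, but the film may hold very little active oxidase. At 10 mM you could lose well over nine-tenths of the glucose signal with no visible change in ascorbate rejection. A high enzyme-to-monomer ratio offers no protection.

Published results are mixed, with the opposite trend reported under flow injection, and guidance from wires needs confirming on disks. Use your channels to check it.

1. Coat several disks each at 300 and 10 mM, keeping the enzyme, potential and time unchanged. Record their bare ascorbate currents beforehand.
2. Add a group with 300 mM monomer and 1 mg/mL enzyme, which should cost little or no sensitivity.
3. Try that bath in distilled water too. Sealing will take minutes instead of seconds, but selectivity may improve. Do not rank films by how quickly the deposition current falls.
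4. Calibrate glucose toward saturation and fit current density to J = Jmax/(1 + KM/[glucose]). Sensitivity is about Jmax/KM. A low Jmax points to scarce active enzyme, and a high KM points to hindered access.
5. Divide each disk's glucose slope by its hydrogen peroxide slope. About 2% is a useful guide from wire sensors. A much lower ratio with a normal peroxide response implicates the enzyme.
6. Divide coated by bare current at 1 mM ascorbate, looking for 0.1–0.3%. Repeat at lower concentrations, since the response is nonlinear and rankings can change.
7. Adopt the bath with the smallest ratio of ascorbate current to glucose current at 1 mM each.

If you later want less monomer, step down gradually beside 300 mM controls, because the lowest adequate concentration is unknown. Track stability over your intended period of use as well.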